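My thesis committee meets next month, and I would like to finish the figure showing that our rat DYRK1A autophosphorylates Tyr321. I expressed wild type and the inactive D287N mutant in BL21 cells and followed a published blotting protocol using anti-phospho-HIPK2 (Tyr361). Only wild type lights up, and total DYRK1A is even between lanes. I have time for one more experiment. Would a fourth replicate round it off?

Spend that time on Y321F. D287N cannot phosphorylate any of its tyrosines, so another repeat will say nothing about position. Expect the new mutant to show a band: in spite of the matching motif and published protocols, this antibody reacts with Y321F from bacteria. How much of the normal band comes from other sites has not been quantified.

Induce all three constructs together. Probe for total DYRK1A and general phosphotyrosine, and try your current antibody plus any alternative you can borrow. Take D287N as background and normalize to total protein wherever that is clearly detectable.

Any antibody that stains Y321F fails as a Tyr321 reporter. Resist subtracting the lanes to get occupancy, because the mutant's activity can differ. An empty Y321F lane is persuasive only if that protein still autophosphorylates at other positions. Failing that, book tandem mass spectrometry.

For the committee, title the figure "Recombinant DYRK1A autophosphorylates on tyrosine." Give the antibody's name, explain that it leaves the site open, and credit the established Tyr321 mapping separately.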